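# A chilled autosampler can make very apolar analytes read low

A very apolar compound that dissolves at the bench can lose signal while it waits in a cold liquid chromatography autosampler. In goji fruit extracts, the mass spectrometric signal of the carotenoid ester zeaxanthin dipalmitate falls by roughly a tenth per hour at 10 °C. At 20 °C it is stable.

Heat, light and oxygen degrade carotenoids, so it is natural to chill the tray and read any decline as degradation. Here, that precaution backfires. The ester is badly underestimated after several hours, and identical samples appear to differ according to queue position.

The likely reason is slow crystallization, although the ester could instead be sticking to the vial. Long fatty acid chains make it poorly soluble in polar solvents, and cooling generally lowers solubility further. Protecting an analyte from degradation and keeping it dissolved are separate jobs.

For goji extracts rich in zeaxanthin dipalmitate:

- Set the autosampler to 20 °C.
- Inject in 2:1 ethanol:methyl tert-butyl ether (MTBE) by volume. The MTBE strongly improves this ester's signal, but do not assume that it makes chilling safe.
- A workable recipe is to dissolve the dried extract from 50 mg of fresh tissue in 300 µL of MTBE and 600 µL of ethanol before analysis. Also inject a tenfold dilution in the same solvent, since abundant carotenoids can saturate the detector.
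- A workable guard against degradation is to use amber vials and extract with butylated hydroxytoluene (0.2% w/v in the initial ethanol:hexane, 0.1% in subsequent hexane). This antioxidant appears to improve stability.

Together, these conditions keep carotenoid signals acceptably stable for about a day. Stability over longer waits isn't established, and the ester's mass spectrometric signal can still scatter by roughly a fifth across injections on consecutive days.

Whether the cold loss extends to other apolar esters, matrices or concentrations isn't established. For such samples, split one extract, as concentrated as the detector's linear range allows, between sealed amber vials held at your cold tray temperature or at 20 °C for the length of a batch. Inject them alternately several times without rewarming or mixing: lower areas from the cold vials, beyond injection scatter, show that chilling costs signal.

Cooling remains reasonable for degradable analytes that stay well dissolved in the cold. For other very apolar esters, do not trust a cold tray until you have checked it. For zeaxanthin dipalmitate, run at 20 °C from the start.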